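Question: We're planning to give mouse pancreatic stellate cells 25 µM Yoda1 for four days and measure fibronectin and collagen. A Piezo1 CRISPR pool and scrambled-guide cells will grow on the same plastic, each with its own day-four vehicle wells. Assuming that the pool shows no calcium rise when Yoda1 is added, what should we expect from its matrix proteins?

Best answer: Stellate cells famously activate on plastic, but your time-matched vehicle wells account for that drift.

The harder part is forecasting day four from the first few minutes. An absent opening signal shows that one route is shut, while a lingering compound may have others.

If you equate no calcium with no matrix response, you risk overrating Piezo1's role, or mistaking a residual for bad editing.

Complete loss is plausible, since Piezo1 deletion can prevent these increases in stellate cells at this dose and duration. It isn't assured, because results across labs and cell types are mixed, and late protein changes sometimes partly persist.

Check fibronectin and collagen individually in three or more independent experiments, adding lower doses. Divide log(treated/vehicle) in the pool by the same quantity in controls. Provided that controls respond strongly, zero means full dependence and one means none. If either value sits clearly above zero, use validated null clones to exclude leftover functional cells before blaming off-target activity.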